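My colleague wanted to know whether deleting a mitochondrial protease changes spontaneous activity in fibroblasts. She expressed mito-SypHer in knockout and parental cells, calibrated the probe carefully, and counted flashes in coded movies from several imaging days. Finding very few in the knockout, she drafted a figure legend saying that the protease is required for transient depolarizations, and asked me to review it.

The legend goes beyond the data. Flashes are pH responses to depolarizations, and those responses can disappear while depolarizations carry on. Calibration cannot reveal this. She should image TMRM and SypHer simultaneously, pick out abrupt, reversible drops using only TMRM, and then check each for a SypHer rise starting within one frame. Each cell needs both a depolarization rate and the fraction of drops that flash. Only a lower rate would support her claim. Published experience is mixed, so she should confirm that roughly 90% or more of parental drops flash.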